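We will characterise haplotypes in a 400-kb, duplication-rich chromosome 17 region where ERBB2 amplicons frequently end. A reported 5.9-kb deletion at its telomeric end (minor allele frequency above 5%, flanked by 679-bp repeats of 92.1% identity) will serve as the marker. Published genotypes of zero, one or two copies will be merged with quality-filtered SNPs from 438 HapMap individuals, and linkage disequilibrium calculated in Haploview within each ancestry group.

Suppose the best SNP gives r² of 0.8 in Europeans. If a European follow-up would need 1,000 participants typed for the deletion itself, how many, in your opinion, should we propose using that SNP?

We can start with what substitution costs. For a modest additive effect, testing a proxy retains about r² of the information obtained by testing the variant itself. We therefore divide the required sample size by r², provided that correlation carries over to the follow-up.

In a duplication-rich region, we should ask whether zero, one and two copies really describe alleles at one locus. Signal from paralogues could corrupt the calls. However, repeats at 92.1% identity differ at about 54 of their 679 positions, and the deletion spans a much longer stretch. More tellingly, substantial mixing of loci would generally weaken correlation with a quality-filtered SNP. To produce 0.8 artificially, both assays would need closely matching errors, for which we have no evidence. Recurrent deletion between the repeats would likewise weaken tagging, and any such loss is already included in the observed r².

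Next we ask what differs between the reference panel and our participants. The estimate comes from only the European subset of the 438, and choosing the best SNP can make it slightly optimistic. We have matched ancestry, though, and a correlation this strong is unlikely to be a product of selection alone. If the true value were 0.75 we would need about 1,330 people, and at 0.70 about 1,430. Those are useful sensitivity figures, especially if the deletion is near 5% frequency, but they do not displace our working estimate.

We should propose about 1,250 participants, from 1,000 divided by 0.8. That should give approximately the same power as typing the deletion in 1,000, assuming a comparable European population and the same additive model and significance threshold. Any allowance for failed genotyping goes on top.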